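When I collect material in bulk and call it by one ingredient's name, I overcount that ingredient, and the scarcer it is, the worse the error. Two things I've been reading agree on this.

Freshly cleaned oocysts of the gut parasite Eimeria can give plenty of DNA but scarcely any parasite sequence. The bulk is probably host and bacterial DNA that cleaning failed to remove.

Likewise, a mutant of the structural protein Gag can pellet abundantly from culture fluid without forming recognisable virus-like particles. The centrifuge probably brings down protein aggregates on scraps of membrane, which get scored as assembly.

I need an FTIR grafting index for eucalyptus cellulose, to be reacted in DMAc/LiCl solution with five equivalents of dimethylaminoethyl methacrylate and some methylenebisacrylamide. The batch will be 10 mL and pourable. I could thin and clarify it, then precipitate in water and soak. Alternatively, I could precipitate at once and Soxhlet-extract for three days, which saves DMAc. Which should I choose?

The precipitate is my equivalent of the DNA extract or Gag pellet, and its uninvited ingredient is crosslinked methacrylate microgel, carrying the same ester as the grafts. Soxhlet extraction sounds rigorous, but removes only what dissolves. That route would leave me reporting mainly gel, with an index perhaps an order of magnitude too large.

Unlike the oocyst contamination, this won't diminish if I wait. I'll clarify first, because the roughly 30 µm particles can be taken out only while the cellulose is in solution. That means making the batch up to 50 mL with DMAc/LiCl, spinning at 1,450 × g for 10 minutes and filtering through a 10–16 µm sinter. The filtrate goes into 500 mL of water. After five days of soaking, with water changes, I'll dry the solid and record its 1724/897 cm⁻¹ ratio.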